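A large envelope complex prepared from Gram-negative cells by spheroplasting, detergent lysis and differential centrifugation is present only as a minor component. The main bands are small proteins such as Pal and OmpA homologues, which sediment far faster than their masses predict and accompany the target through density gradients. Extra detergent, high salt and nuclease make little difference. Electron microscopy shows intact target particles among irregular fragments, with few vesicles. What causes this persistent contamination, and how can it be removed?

The likeliest cause is incompletely digested peptidoglycan. Pal and OmpA-like proteins bind the wall noncovalently, so they sediment with sacculus fragments that survive detergent, salt and nuclease. Spheroplasts form after only partial wall cleavage, and irregular fragments with few vesicles fit this explanation.

Digest after detergent lysis, when the wall is exposed. Resuspend the crude high-speed pellet in 50 mM Tris pH 7.5, 500 mM NaCl and 5 mM EDTA with your usual detergent, protease inhibitors and 0.5 mg/mL fresh lysozyme. Incubate for 15 minutes at 37 °C or, for a fragile complex, 1 to 2 hours at room temperature or overnight at 4 °C. Pellet again at 140,000 × g for 40 minutes, leaving the released proteins and enzyme in the supernatant. If the wall resists, as O-acetylated or deacetylated peptidoglycan can, use mutanolysin at 100 to 200 U/mL in low-salt buffer near pH 6.5. Then clarify briefly and run your density gradient or a 10 to 40% sucrose rate gradient.

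The benefit may vary between species, so test this first by pelleting aliquots incubated with and without enzyme and comparing both fractions by SDS-PAGE. Enzyme-dependent movement of Pal and OmpA into the supernatant confirms the diagnosis. Check the target by negative stain too, as the wall may help stabilise it.

If nothing shifts, consider detergent-resistant outer membrane, and try Triton X-100 with 5 mM EDTA and no magnesium. The fallback is a brief wash at pH 10.5 to 11, as used for flagellar basal bodies, provided a trial shows that your complex survives.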